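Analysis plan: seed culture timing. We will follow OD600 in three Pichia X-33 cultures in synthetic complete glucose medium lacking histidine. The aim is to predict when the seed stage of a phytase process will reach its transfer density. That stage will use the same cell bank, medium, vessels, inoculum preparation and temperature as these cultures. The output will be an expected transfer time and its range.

The measurement medium is the one the process will use, and that settles the design. X-33 grows more slowly in synthetic complete medium when histidine is absent, which misleads when the result is presented as the strain's capability or as a wild-type reference. Here, any slowing will also occur in production, whatever its cause. Supplemented cultures could predict a transfer time that is too early.

We will therefore analyze the cultures in the ordinary way. Readings will be blank-corrected, with dense samples diluted into the instrument's linear range. For each culture, we will plot ln(OD) against time and fit the exponential portion to obtain the specific growth rate. Time to transfer will be interpolated between the readings on either side of the target density, so that it includes any lag. We will report the mean and range, labeled as applying to X-33 in this medium.

Neither a histidine arm nor an ancestral strain is needed. The schedule will be set from the unsupplemented cultures.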